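A result can be held down by a sample's incidental ingredients. When the protease Alcalase digests blood plasma, small solutes, possibly salts, reduce measured cleavage. Diluting plasma and enzyme together fails to cure this, perhaps because contaminant per unit of enzyme stays constant. Proportions may therefore matter as much as concentrations.

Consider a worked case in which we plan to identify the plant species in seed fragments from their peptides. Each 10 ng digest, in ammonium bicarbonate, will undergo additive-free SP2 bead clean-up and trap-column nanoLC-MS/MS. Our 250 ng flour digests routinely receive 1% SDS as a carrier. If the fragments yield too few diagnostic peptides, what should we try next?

Copying the flour method would supply 25 times as much detergent per peptide. Like the plasma solutes, it can depress the result, here probably by surviving clean-up. The limits are empirical: 5% SDS is tolerable at 250 ng, but 1% at 10 ng erases about three identifications in four. A species could go unrecognised.

The next trial should use polyethylene glycol (PEG), which at 0.01–0.1% can raise identifications above those of unprocessed digest. Blend PEG 200, 400, 600, 3000, 4000 and 8000 equally into a 2% stock. Add 0.75 µL to 14.25 µL of digest before SP2, without SDS, and examine the late-eluting peptides, which should benefit most.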